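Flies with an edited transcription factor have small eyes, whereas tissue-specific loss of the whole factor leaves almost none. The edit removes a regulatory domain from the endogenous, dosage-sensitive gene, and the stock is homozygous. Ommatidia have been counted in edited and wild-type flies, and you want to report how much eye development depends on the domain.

Reporting those counts now could undervalue the domain. Its removal may raise protein two- to threefold, partly rescuing even clearly abnormal eyes. Cross to a null stock straight away. Stain stage-matched eye discs for a retained epitope, subtract null-tissue background from every signal, and divide by the corrected wild-type value. Score both homozygotes and deletion-over-null flies, but base your estimate on whichever ratio is nearer one. Include null heterozygotes to reveal effects of reduced dosage alone. Evidence for this compensation is limited to one mammalian factor, so let your staining decide.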